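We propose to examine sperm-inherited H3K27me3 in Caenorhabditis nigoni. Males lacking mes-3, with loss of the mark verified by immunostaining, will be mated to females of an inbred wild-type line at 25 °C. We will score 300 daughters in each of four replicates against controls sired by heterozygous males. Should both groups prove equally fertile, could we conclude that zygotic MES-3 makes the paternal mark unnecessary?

This would rest a broad negative on one genetic setting at one temperature. A component can appear idle simply because the circumstance that calls on it is absent. Fungal proteins that suppress plant defences, for example, show no activity until something provokes those defences. Your mothers may similarly never make the sperm mark limiting, and you would credit a rescue that you hadn't tested.

I can only suspect this in C. nigoni. In C. elegans, however, sterility is reported to depend, for unexplained reasons, on mothers combining mes-3/+ with the feminizing mutation fem-2(ts). Most of their heterozygous offspring from unmarked sperm are sterile despite having a functional gene.

Please add that cross as a positive control, feminizing at 24 °C and rearing offspring at 15 °C. In your species, try mes-3/+ mothers, with impaired fem-2 if possible, and separately a cooler temperature. Until then, claim only that daughters of wild-type mothers at 25 °C can be fertile without the mark.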